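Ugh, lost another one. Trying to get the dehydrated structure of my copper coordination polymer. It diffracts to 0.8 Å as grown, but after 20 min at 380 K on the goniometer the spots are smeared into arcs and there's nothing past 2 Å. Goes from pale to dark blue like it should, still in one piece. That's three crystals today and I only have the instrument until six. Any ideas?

My best bet is that the water is leaving too fast. Arcs mean the crystal has broken into slightly misaligned domains, so gentler drying has a fair chance.

Take the smallest crystal that diffracts well, ideally 50 to 100 µm, and mount it with a speck of glue at one end and as little oil as possible. Start in dry nitrogen at room temperature for 15 minutes, then ramp at 1 K/min, taking a few frames every 10 K. As soon as the colour or cell starts changing, hold there, and back off 10 K if the spots broaden. Once the cell settles, collect a quick full dataset before risking slow cooling for a better one.

If the last crystal is still mounted, first spend ten minutes cooling and checking it, though thermal motion alone won't explain arcs. Keep its frames too, since even a rough cell is useful.

Budget for one careful run, saving the last 90 minutes for collection, even if it's only partly dehydrated. Meanwhile, put a dozen crystals over fresh desiccant for another day, and transfer any that darken straight into oil.

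If slow drying gives the same arcs, the structural change itself is probably too large. Then use 3D electron diffraction or powder data from a sealed capillary, with the hydrate as your starting model.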